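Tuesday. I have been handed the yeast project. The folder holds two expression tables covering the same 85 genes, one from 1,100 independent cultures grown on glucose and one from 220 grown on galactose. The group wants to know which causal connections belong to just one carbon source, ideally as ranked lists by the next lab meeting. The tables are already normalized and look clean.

My first instinct is to fit two graphs and list the mismatches. But glucose has fivefold more cultures, so faint connections common to both would look glucose-specific.

Could I cut glucose to 220 for everything? That would quiet the impostors, but a real, modest glucose-only edge might lose around half its score. Across a network that is usually a bad trade. For galactose-only edges, though, glucose is merely the term I subtract. Thinning it takes nothing from the galactose evidence, and AUROC should hold or rise.

So I need three sets of edge frequencies. I'll get A by repeatedly fitting 1,100 glucose cultures drawn with replacement, B from 220 galactose cultures drawn with replacement, and C from 220 glucose cultures drawn without replacement. The glucose list gets sorted by A − B, and the galactose list by B − C.

Before the meeting I'll simulate similar networks at these sizes to check both choices and pick cutoffs. I should also warn everyone that faint shared edges may linger on the glucose list.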